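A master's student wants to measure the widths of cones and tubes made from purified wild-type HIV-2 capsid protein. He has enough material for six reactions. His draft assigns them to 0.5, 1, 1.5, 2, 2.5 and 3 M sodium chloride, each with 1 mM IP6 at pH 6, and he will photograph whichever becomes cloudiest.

**Which reaction is likely to work?** Probably none will. Assembly of this protein depends on the anion, and NaCl appears inhibitory, so varying its concentration misses the problem.

**What should he mix instead?** He should add protein last, at 200 µM, to 1 M potassium glutamate, 1 mM IP6 and 50 mM HEPES at 37 °C. Turbidity should appear within minutes. Findings differ among labs, so he should keep one NaCl control and image both.

**Which pH should he choose?** He needs pH 7.0. Acid favors cones for HIV-1 but mostly spheres for HIV-2.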